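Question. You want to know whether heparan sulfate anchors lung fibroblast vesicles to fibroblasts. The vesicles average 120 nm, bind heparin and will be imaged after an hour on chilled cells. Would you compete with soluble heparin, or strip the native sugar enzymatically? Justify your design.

Model answer. Competition equates a reagent's effect with one molecule's function, which fails whenever the reagent also disturbs something else feeding the measurement. The bicarbonate transport inhibitor S0859, for instance, also silences inhibitory GABA receptors, so altered neuronal firing can be wrongly blamed on transport.

Heparin has many partners and may disrupt unrelated contacts, making heparan sulfate look adhesive when it is actually a barrier. Even where heparin inhibits, fibroblast vesicle binding can climb 2- to 2.5-fold once either surface loses the sugar.

I would therefore strip it, and check the direction, since laboratories report different outcomes. I would treat cells and vesicles separately with heparinases I and III, include mocks and confirm removal. Exposure would be chosen on digested material, keeping signals linear up to fivefold above control.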